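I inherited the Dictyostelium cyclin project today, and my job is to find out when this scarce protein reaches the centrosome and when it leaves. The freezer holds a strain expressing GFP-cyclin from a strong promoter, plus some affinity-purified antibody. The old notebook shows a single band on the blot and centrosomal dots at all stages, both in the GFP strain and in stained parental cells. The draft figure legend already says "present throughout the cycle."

Can I keep that legend? Too much fusion could turn a short visit into a constant dot. The antibody seems reassuring, but a permanent coiled-coil protein of the same size could produce that dot without adding a band. I could be wrong twice, so I'll record the observations and leave timing open.

What I need is a movie of cyclin made from its own locus. I'll knock in mNeonGreen using 500–700 base pair arms, dropping the stop codon and giving the fusion no extra promoter, then confirm by genomic PCR. It will probably be dim. If so, I'll double the tag, since boosting expression would put me back where I started.

With red tubulin, I can take gentle stacks every 15 seconds and set zero at interphase microtubule breakdown. Given anaphase onset A and cytokinesis C, each event time t becomes t/A if early or (t−A)/(C−A) if late.

Before trusting the line, I'll compare its growth, development and mitotic duration with the parent's. Blank stages get called "not detectable." Cross-reaction is only my hypothesis, so I'll try staining depleted cells.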